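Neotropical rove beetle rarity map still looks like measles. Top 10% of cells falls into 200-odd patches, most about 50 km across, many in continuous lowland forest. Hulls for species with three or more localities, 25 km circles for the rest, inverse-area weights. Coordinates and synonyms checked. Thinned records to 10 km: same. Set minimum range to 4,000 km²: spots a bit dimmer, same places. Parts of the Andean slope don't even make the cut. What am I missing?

You're most likely mapping collecting sites, and need much stronger damping. Your patches match your circles' diameter, and many rove beetles are known only from where someone once ran traps. Each puts its whole weight into about 2,000 km². Thinning can't remove a species' only record, and your floor still gives it 25 times the weight of a species spanning 100,000 km².

To confirm, rebuild the map using only the hull species, and plot the original scores against log collecting events per cell. Most spots should vanish, and scores should climb with effort. Check surviving spots for tiny hulls around field stations.

Then weight every species by 1/(range area + c), starting at c = 60,000 km², which cuts that ratio to 2.6. That constant is a rule of thumb, so also try 5,000, 15,000, 30,000 and 120,000. Take the smallest that fades the specks while well-documented small centers persist, since too much damping approaches plain richness. Report which centers depend on it. Bigger circles would mostly give you bigger measles.

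Some bias will remain, so pool records by ecoregion and elevation band, subsample to equal numbers of collecting events, and recalculate. Alternatively, shuffle species identities among records about 999 times, keeping site and species totals fixed and staying within broad regions, and rebuild the ranges each time. Patches that beat that null are your candidates. Using only recently revised genera also reduces false endemics.

If little survives, map the better-known species, show the rest as points, and gray out undersampled cells, so those Andean gaps read as unknown.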